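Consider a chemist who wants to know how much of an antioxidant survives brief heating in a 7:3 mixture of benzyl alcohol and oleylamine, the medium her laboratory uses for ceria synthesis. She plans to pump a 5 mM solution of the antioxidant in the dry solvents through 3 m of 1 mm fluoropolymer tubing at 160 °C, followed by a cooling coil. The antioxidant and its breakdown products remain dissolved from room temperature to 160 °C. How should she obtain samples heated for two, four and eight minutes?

The usual approach is to pump one liquid stream and set its heating time by the flow rate. Its weakness appears when the stream carries or forms solids. Cerium acetate in these same solvents clogs narrow tubing as it is converted to ceria, and that synthesis is kept running by feeding water alongside it and letting the water boil.

Here, however, the starting material and its products stay in solution at every temperature in the line. There is no solid to accumulate, so a single stream is correct. Boiling water would only make the heating time harder to know. The procedure is as follows.

1. Calculate the heated volume from V = πr²L. A radius of 0.05 cm and a length of 300 cm give 2.36 mL.
2. Calculate each flow rate from Q = V/t. Nominal heating times of two, four and eight minutes require about 1.18, 0.59 and 0.29 mL/min.
3. Prepare the solution and set aside an unheated portion. This supplies the starting concentration against which every sample will be compared.
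4. Place the apparatus behind a shield in a fume hood, and fasten the outlet in a vented receiver. Fill the line with the solvent mixture and bring the heated coil to 160 °C, which is below the boiling point of either solvent.
5. Switch to the antioxidant solution at the first flow rate. Send about three volumes of the whole line to waste, so that the sample represents the new conditions.
6. Collect a cooled sample. Repeat the flushing and collection at each of the other rates.
7. Assay the samples by calibrated liquid chromatography. Divide each concentration by that of the unheated portion to obtain the surviving fraction.
8. Rinse the line with solvent and let it cool.

The chemist should run her single feed as planned and plot the surviving fraction against heating time.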